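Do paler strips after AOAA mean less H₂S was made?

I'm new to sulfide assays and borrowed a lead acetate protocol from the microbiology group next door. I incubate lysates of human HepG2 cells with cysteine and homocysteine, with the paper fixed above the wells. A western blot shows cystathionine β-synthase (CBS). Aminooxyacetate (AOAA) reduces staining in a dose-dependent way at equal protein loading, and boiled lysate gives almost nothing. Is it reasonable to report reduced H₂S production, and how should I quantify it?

Your lysate comes from human cells, which have a true CBS and lack the O-acetylserine-dependent cysteine synthases CysK and CysM. Those enzymes are the reason for caution with AOAA in bacteria. They turn up as CBS matches in homology searches but consume sulfide, so blocking them can increase the gas released. Your preparation has no such enzymes, and you can read paler strips as reduced production.

To quantify it, choose an incubation time over which the signal rises linearly and the untreated paper stays unsaturated. Scan the spots, convert their intensities using sulfide standards, subtract the boiled-lysate blank and normalize to protein. Percent inhibition is 100 × (1 − treated ÷ untreated). Plot that against AOAA concentration using independently prepared lysates, and confirm a few points by methylene blue.

Describe the result as AOAA-sensitive H₂S production. AOAA also inhibits cystathionine γ-lyase, so assigning the whole decrease to CBS would take a CBS knockdown or knockout, ideally with rescue. Your interpretation of the direction is sound.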